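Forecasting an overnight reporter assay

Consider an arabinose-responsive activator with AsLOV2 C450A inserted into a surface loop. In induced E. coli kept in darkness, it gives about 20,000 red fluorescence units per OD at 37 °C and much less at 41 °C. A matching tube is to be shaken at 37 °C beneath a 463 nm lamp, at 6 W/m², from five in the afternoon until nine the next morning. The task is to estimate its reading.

The customary answer, 20,000 units, assumes that C450A abolishes light sensitivity, but the mutation should be trusted only for brief handling. Hours of modest blue light can switch the hybrid off despite shaking. Multiply irradiance by duration: 6 W/m² × 57,600 s is about 350 kJ/m², a sufficient dose. Predict roughly 2,000 units or fewer, down toward background. This tenfold estimate is borrowed from the thermal response and may vary between constructs. Check it against a wrapped tube at the same measured temperature, with an insert-free activator in both conditions.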